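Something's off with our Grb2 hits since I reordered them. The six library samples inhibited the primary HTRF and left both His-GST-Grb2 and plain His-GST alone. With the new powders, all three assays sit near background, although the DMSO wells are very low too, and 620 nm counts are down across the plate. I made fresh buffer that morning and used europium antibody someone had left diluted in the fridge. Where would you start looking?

Start with the europium antibody. Low 620 nm counts even in DMSO wells point to a donor problem, and dilute antibody can deteriorate or stick to the tube. This run tells you nothing about the powders yet.

The buffer comes next. Check pH, BSA and, for europium cryptate, potassium fluoride (usually 100-400 mM final).

Test old and freshly diluted antibody in both that buffer and a trusted batch, using only DMSO controls. Whichever swap restores 620 nm counts identifies what to replace. If all four stay low, check the reader settings, then try another antibody vial.

Once controls recover, titrate powders alongside the library samples in all three assays. If only the library samples inhibit, compare them by LC-MS and consider metal contamination, which LC-MS can miss.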